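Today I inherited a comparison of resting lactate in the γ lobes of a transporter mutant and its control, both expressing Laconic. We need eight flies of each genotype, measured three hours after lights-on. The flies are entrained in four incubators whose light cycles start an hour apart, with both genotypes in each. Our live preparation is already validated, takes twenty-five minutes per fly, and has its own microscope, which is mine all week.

Scheduling becomes a problem when many brains must share one circadian time and the microscope cannot keep up. In that case I would dissect in PBS and fix for 30 to 45 minutes in ice-cold 4% paraformaldehyde, since relative Laconic differences can survive that treatment.

Here, though, the staggered incubators give me four sampling windows a day. One mutant and one control fit in each window, so I can finish in two days with everyone close to the intended circadian time. There is no bottleneck to remove, and I will use our established live preparation.

I will alternate which genotype goes first, keep the saline, temperature and settling time constant, and record a short, stable baseline with donor excitation. After background correction, I will average YFP/CFP over the γ lobes to get one number per fly. A final lactate application should lower that ratio and confirm responsiveness. I will compare genotypes with day and incubator as blocks, reading a higher baseline ratio as less lactate.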